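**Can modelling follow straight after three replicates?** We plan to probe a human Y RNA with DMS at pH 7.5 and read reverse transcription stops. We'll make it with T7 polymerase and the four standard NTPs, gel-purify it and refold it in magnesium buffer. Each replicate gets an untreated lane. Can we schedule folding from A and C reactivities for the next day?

**Best answer:** Polymerase pausing is the usual worry, but your untreated lanes will reveal it.

Your plan also sets bases aside by their sequence letter, which can lose information when a cell has chemically altered some of them. In cellular RNA, reproducible U stops may mark pseudouridines, although labs report mixed results and such sites need checking by CMCT mapping. That requires something to have put pseudouridine there. Your RNA is built from ordinary nucleotides and never meets a modifying enzyme.

So keep your schedule. Subtract the untreated signal, confirm that the three replicates agree, and build restraints from A and C, entering G and U as missing. You need no time for modification mapping.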